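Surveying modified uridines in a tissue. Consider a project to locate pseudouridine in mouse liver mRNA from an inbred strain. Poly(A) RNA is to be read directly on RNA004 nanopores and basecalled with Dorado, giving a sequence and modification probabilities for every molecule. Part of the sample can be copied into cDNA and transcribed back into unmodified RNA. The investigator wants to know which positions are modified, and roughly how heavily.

Two signals are available: the modification model's calls, and the tendency of pseudouridine to be misread as cytidine. Requiring both seems rigorous, but it can eliminate genuine sites. In synthetic RNA, certain positions with complete modification fail even a 10% mismatch threshold, while the model recognises upwards of nine reads in ten. A liver survey should therefore rest on the model, with mismatch given no power of veto.

Begin by sequencing the unmodified copy and analysing it with the same model and thresholds as the native RNA. Exclude positions where the strain's genome differs from the reference, and those with fewer than 20 reads matching the reference base.

Next, examine how the signals behave locally, because results are not consistent between laboratories. Select several adequately covered sites that another technique has shown to be highly modified in mouse liver, and compare their C fractions and Dorado calls with the copy. A strong model signal with little mismatch confirms that mismatch should not be required. Mismatch far above background can serve as additional evidence, although it does not measure the extent of modification. If both signals are weak, a synthetic standard must be tested before negative calls are believed.

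For every eligible position, calculate

adjusted occupancy = (reference-matching reads called modified ÷ all reference-matching reads) − background,

where background is the copy's false-positive rate for the 9-mer centred on that position. Reads called as C are left out of this ratio, although some may carry pseudouridine. Whether including them helps is unresolved, so where they are frequent, give a second estimate that adds them to both numerator and denominator.

The model's accuracy has not been established for partial modification or across sequence contexts, which makes independent evidence the basis for ranking. Report every position with an adjusted occupancy of at least 20%, and assign high confidence to those also supported by a method such as chemical mapping in liver.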